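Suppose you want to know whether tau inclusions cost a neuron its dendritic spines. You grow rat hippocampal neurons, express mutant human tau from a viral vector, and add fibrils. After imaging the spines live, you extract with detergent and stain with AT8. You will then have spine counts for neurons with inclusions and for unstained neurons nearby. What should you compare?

Bring in unseeded cultures expressing the same tau. In seeded P301S transgenic mouse neurons, extraction erases diffuse and punctate AT8 from cells without inclusions, so blank needn't mean healthy. Whether that signal does harm remains open.

Check for it in your rat cells, since labs get different results and viral tau alone can produce diffuse staining. Pilot both cultures with and without extraction. Classify by unextracted AT8 only if it separates seeded from unseeded, and otherwise score just inclusions. Use neighbours as controls only when their staining and spines match unseeded cells.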